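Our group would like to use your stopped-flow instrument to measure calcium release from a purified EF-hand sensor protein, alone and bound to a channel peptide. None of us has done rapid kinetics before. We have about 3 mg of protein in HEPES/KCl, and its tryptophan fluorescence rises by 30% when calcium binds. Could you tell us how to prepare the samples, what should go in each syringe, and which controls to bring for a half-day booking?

The simplest experiment is to mix calcium-loaded protein with excess EGTA and follow the fall in tryptophan fluorescence. Your 3 mg is plenty, giving about 35 mL at 4 µM for a 20 kDa protein.

Syringe A should contain 4 µM protein with 100 µM CaCl2, and syringe B 10 mM EGTA. Both are halved on mixing. For the complex, preincubate the protein with peptide at 10 to 20 µM, or more if needed to reach ten times the Kd. Make everything in one batch of buffer, ideally 50 mM HEPES and 100 mM KCl at pH 7.4, and readjust the pH after adding EGTA. Spin the protein, degas the solutions, and bring 3 mL per condition, 20 mL of EGTA solution and 100 mL of buffer.

For controls, bring calcium buffer to mix with loaded protein for the starting level and bleaching, and protein already in EGTA for the endpoint. Also bring peptide alone and 20 mM EGTA, which should leave the rate unchanged.

Plan on 295 nm excitation, a 320 nm long-pass filter and 20 °C, averaging five to eight shots. Missing amplitude suggests release within the dead time of roughly 1 to 2 ms, so try 10 °C.

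Before booking, check in a fluorimeter that the complex still changes signal with EGTA. If it doesn't, Quin-2 can report calcium release directly.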